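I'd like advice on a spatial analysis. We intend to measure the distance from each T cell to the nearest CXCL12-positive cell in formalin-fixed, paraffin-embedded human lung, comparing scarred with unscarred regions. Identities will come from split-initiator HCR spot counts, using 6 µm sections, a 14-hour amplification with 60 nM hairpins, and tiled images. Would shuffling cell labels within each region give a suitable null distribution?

Shuffling takes the labels on trust, and yours come from a lengthy amplification with reagent to spare. Wherever that surplus can generate signal unaided, some objects acquire labels they haven't earned, and later statistics inherit them.

Overnight hairpins at 60 nM can give nonspecific signal in this material, probably by binding the section or polymerizing without being triggered. Nearest-neighbour distances are especially vulnerable, since adding a false CXCL12 cell can shorten a T cell's distance but never lengthen it. False cells would also blur a real association. If background differs between scarred and unscarred tissue, which you'd have to check, it could even create a regional difference.

Your null is reasonable once you have tuned the hairpin concentration. Stay with 14 hours, since less time weakens real spots, and try 6 nM: 1 µL of each of four 3 µM hairpins plus 496 µL of buffer covers five slides. Lung cells can be classified this way, although the reduction in background is reported and not quantified.

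Compare it with 20 and 60 nM on consecutive sections, pairing each with a no-probe control, and run those controls through your classifier in both kinds of region. Choose the lowest concentration that retains known positive cells, confirm the thresholds against the images, and shuffle the labels from that condition.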